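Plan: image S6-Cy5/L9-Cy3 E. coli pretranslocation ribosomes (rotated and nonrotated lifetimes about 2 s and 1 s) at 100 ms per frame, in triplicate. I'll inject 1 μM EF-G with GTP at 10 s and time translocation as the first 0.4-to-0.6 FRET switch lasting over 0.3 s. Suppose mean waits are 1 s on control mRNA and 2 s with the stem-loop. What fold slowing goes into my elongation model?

The waits suggest twofold, but I need to check what else passes my criterion. A pretranslocation ribosome returns to 0.6 FRET spontaneously, and stays there for about 1 s. With exponential dwells, the fraction of those visits lasting over 0.3 s is exp(-0.3), or about 74%. Leaving the rotated state at 0.5 per second, it therefore produces false calls at roughly 0.37 per second. Even a ribosome that never translocated would show a mean wait of around 3 s.

That background would have to be well below my measured rates to be harmless, yet those are only 1 and 0.5 per second. Treating the two routes as competing, I subtract it and get roughly 0.63 per second for the control and 0.13 for the stem-loop, about fivefold apart. Around three quarters of my stem-loop events would be spontaneous rotations. The correction is fragile, though: a background of 0.3 or 0.45 per second would give 3.5-fold or 11-fold, and EF-G binding may itself alter the rotation rates.

So I shouldn't put twofold into the model. The true slowing is probably larger, with fivefold as a rough placeholder. To get a usable value, I'll rescore the traces for a switch that stays at 0.6 for at least 4 s, which only about 2% of spontaneous visits would do, preferably with no return before bleaching. I'll time each event from injection to the start of that dwell, and run the same analysis without EF-G to measure the remaining false-call rate.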